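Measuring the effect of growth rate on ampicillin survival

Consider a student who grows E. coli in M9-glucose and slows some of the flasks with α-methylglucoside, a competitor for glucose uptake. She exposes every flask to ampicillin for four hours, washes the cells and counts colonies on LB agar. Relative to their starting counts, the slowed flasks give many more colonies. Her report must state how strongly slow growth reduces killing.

These plates establish only colony-forming recovery on LB. Ampicillin leaves some cells with damaged walls, able to recover in their accustomed liquid but not on rich agar. Fast cultures can be undercounted by a factor of around fifty while slow ones lose little, so a severalfold benefit can look like a benefit of hundreds. How widely this magnitude applies is uncertain, as is whether the surface or the nutrient shift is responsible.

The student should determine the most probable number (MPN). She resuspends washed cells to their original volume in each flask's own medium, omitting only ampicillin, and runs three or more tenfold series in that medium out to sterility. She incubates until the number of cloudy wells stops rising, allowing for lag and about 28 doublings. An MPN table converts the pattern into a concentration, which she divides by the pretreatment MPN. Three wells per dilution leave about fivefold uncertainty either way, so small effects demand more wells and independent cultures.

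She also plates each suspension. If MPN-to-colony ratios differ between conditions, she reports the effect from MPN.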